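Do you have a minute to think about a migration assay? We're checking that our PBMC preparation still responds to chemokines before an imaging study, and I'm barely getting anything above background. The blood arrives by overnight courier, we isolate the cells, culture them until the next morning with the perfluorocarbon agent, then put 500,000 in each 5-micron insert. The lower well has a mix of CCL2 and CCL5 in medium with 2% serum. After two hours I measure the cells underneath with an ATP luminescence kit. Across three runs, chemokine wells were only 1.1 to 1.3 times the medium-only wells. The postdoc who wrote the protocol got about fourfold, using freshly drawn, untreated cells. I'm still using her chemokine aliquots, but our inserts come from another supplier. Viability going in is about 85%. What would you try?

I'd first suspect that too few monocytes are reaching your inserts. CCL2 and CCL5 mainly draw monocytes in a two-hour assay, and overnight perfluorocarbon labeling can leave the CD14-positive fraction roughly tenfold lower than culture alone. They may be stuck to the culture vessel, or still present with less surface CD14. Shipping and culture can also reduce their CCR2. Your 85% viability wouldn't reveal any of this.

Here is the order I'd work in:

1. Stain the input and matched unlabeled cells for CD14, CD64, HLA-DR, CCR2, CCR5 and CD66b, with counting beads. CD64 with HLA-DR finds monocytes whose CD14 has dimmed. If they are missing, inspect the vessel, even if it's low-attachment plastic, then try harvesting with cold PBS containing 2 mM EDTA and recount. Day-old blood also carries granulocytes into the PBMC layer, which can raise background and may need depleting.
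2. Repeat the postdoc's conditions with fresh, untreated cells, alongside shipped cells straight after isolation. Test both again after overnight culture with and without the agent, ideally using one donor. The step where the response disappears tells you whether to shorten shipping, shorten culture or lower the label dose.
3. Count migrated monocytes by flow with counting beads, using CD64 and HLA-DR, and divide by the monocytes loaded to separate scarcity from poor migration. ATP measures everything, so randomly migrating lymphocytes can hide a good monocyte response. Collect with EDTA and stain the membrane underside, where migrated monocytes often remain.
4. If fresh cells fail too, compare new chemokines with her aliquots, testing each at 1, 10 and 100 ng/mL because the response is bell-shaped. Compare the original inserts as well, since membrane material and pore density matter even at the same pore size.

For these runs, use triplicates with 0.5% BSA in both chambers, since serum can raise background migration. Include CXCL12 at 100 ng/mL as a positive control, because cultured lymphocytes usually respond well, and a well of input cells so you can calculate percent migration.

Before setting up, look at your existing raw readings against any cell standard you have. High medium-only values suggest background or leakage, while low values everywhere suggest few responsive cells, poor motility or adherence.

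If the imaging study concerns lymph node homing, CCL19 or CCL21 may be the better test anyway. Comparable migration in labeled and unlabeled cells is the result you most need.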